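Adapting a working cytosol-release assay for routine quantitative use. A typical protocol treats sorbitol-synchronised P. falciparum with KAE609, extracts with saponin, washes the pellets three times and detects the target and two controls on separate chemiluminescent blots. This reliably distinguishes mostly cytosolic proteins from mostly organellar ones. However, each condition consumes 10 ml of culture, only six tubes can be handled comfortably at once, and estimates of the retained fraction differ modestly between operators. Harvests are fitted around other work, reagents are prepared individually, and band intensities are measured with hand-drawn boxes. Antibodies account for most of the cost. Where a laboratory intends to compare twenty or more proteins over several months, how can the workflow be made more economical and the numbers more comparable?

The biggest gain should come from multiplexing the target and both controls on one fluorescent blot, which saves sample and improves linearity. Without a fluorescence imager, cut membranes by molecular weight. Titrate antibodies, incubate in small volumes and use a common tag where possible.

Scale down to 1 to 2 ml cultures in deep-well plates with multichannel pipetting, and test whether one wash suffices. Validate against the original protocol using known cytosolic and organellar proteins. Include 0, 100 nM and 1 µM KAE609 for two hours, defaulting to 1 µM, since lower doses can clear aldolase yet leave other cytosolic proteins behind.

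Fix parasite age (30 to 34 h, as rings may not leak) and extraction timing, and freeze single-use aliquots of drug and one validated saponin lot. Quantify with fixed boxes and one background rule, within a verified linear range. Report treated over vehicle signal, normalised to the retained control, across three independent cultures. A pooled reference lysate on every gel will expose drift over the months.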